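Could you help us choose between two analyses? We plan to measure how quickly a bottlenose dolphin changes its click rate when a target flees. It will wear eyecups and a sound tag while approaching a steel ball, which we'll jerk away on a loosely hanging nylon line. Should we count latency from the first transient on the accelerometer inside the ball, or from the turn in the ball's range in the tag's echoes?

Your two clocks watch different things. One reports whatever happens to the object, and the other reports what reaches the observer. When a mechanism has play in it, a sensor on the object can register activity well before there is anything to perceive from a distance, and that wait gets charged to the subject's reaction time.

Your line has to straighten and swing the ball's attachment toward the pull before the ball departs. The accelerometer feels this, but a rotating sphere returns nearly the same echo, so the dolphin probably misses it. With porpoises, the lead can be about 100 ms, as long as the latency itself. I suspect your first option would make the dolphin look sluggish too, though only your own recordings can say by how much.

Use the echoes. Filter the audio to the dolphin's click band, take the envelope, and plot the segment after each click as a column, converting delay to range. Set zero at the apex of the V, where range stops falling and starts rising. Pull hard enough to outrun the dolphin, and reject gradual or obscured turns. Then measure how far acceleration onset precedes the apex, and check that echo strength and slope barely change in between. Keep the accelerometer for pull strength, calculated as root-mean-square acceleration, with gravity removed, over the 500 ms after its first transient.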